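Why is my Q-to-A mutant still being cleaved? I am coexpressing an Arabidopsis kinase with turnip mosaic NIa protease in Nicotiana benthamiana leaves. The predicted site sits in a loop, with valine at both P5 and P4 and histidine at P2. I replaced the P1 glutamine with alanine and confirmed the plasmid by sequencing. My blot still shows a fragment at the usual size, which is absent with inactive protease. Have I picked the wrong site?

You may well have the right site, with the cut now falling one residue earlier. NIa strongly favors valine at P4 and a small P1′ residue, and it sometimes manages without glutamine. Your P5 valine can act as P4, placing the cut after histidine, with the alanine you introduced as P1′. A gel cannot show so small a difference.

Write out the mutant from P8 to P3′ and slide the cut one and two residues each way. Flag anything with valine at P4 and alanine, serine, glycine or threonine at P1′. Since your upstream register fits, change both the P2 histidine and the P1 glutamine to alanine, then check that design for newly created sites.

Run wild type and both mutants side by side with active and inactive protease. Tag both ends, since one product may barely accumulate, and look for loss of fragments. Leftover full-length kinase could just mean partial cleavage.

This explanation and fix rest on one protein whose cut was never mapped. Terminal sequencing or mass spectrometry could locate yours.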